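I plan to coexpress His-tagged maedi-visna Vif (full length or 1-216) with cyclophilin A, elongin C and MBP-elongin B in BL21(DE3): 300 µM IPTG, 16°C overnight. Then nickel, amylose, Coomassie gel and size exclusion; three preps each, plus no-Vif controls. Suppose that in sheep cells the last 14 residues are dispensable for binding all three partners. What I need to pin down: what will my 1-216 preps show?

Let's follow the two tags. Nickel captures His-Vif, then amylose captures MBP-elongin B, so untagged cyclophilin A and elongin C should survive both steps only as part of the complex. If the last 14 residues are dispensable in sheep cells, 1-216 retains the binding surfaces for all three.

Could we still lose cyclophilin A because we made the truncation in bacteria? For that, the shortened Vif would need a mammalian chaperone, modification or extra partner that full-length Vif can do without. That is possible, but nothing here points to it. We are supplying its direct partners during folding, expressing slowly at 16°C and removing only a short tail. Full-length Vif alongside will reveal any general problem with the host.

We might also wonder whether binding that suffices in cells could weaken enough to be lost over three columns. That would take substantially faster dissociation, and with the binding surfaces intact, a modest change in yield is more likely. Nonspecific carryover is similarly unlikely to survive both resins and comigrate on size exclusion.

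So we expect all three 1-216 preps to look essentially like full length. Coomassie should show four bands, at roughly 55 kDa for MBP-elongin B, 26 to 28 kDa for Vif, 18 kDa for cyclophilin A and 11 to 12 kDa for elongin C, with truncated Vif running about 1.5 kDa below full length. All four should coelute at nearly the full-length complex's position, with similar cyclophilin A relative to Vif. The no-Vif controls should yield essentially nothing after both affinity steps.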